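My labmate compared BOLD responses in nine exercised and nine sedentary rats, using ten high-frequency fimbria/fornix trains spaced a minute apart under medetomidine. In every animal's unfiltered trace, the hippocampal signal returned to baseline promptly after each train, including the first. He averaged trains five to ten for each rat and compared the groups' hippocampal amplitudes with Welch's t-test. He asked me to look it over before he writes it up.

Keep the analysis as it is, and report the group difference with its confidence interval. Pooling becomes misleading when some sessions have a long-lasting first hippocampal response, suggesting afterdischarges, because those sessions also respond differently to late trains. Here, the first response recovered promptly in all eighteen rats, and no filter could have concealed a sustained rise. There is only one response pattern, so dividing the animals would create arbitrary classes and waste power. One late-train mean per rat, compared across the complete groups, answers his question.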